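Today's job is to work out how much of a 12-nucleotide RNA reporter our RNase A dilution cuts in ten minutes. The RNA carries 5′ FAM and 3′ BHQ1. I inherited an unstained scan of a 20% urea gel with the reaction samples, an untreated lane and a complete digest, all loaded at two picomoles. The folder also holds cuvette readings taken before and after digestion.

Most people would first multiply the intact band by the fold increase seen in the cuvette, to make up for quenching. That could badly understate my cleavage. During a denaturing run, BHQ1 can stop doing most of its job, probably because it is chemically altered, so uncut RNA may give over half the signal of the same amount of product. If I applied a tenfold correction to such a band, 50% cleavage would come out near 15%.

The factor has to come from this gel, and I already have the lanes for it. After background subtraction, I will divide the complete digest's product band by the untreated lane's intact band and call that f. For the ten-minute sample, with product intensity P and intact intensity S, my answer is P/(P + f × S).

That denominator should match across these equal loads. If it shrinks as digestion advances, I have overcorrected or lost RNA. Little is known about how much f varies between protocols, so I will remeasure it if ours changes.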